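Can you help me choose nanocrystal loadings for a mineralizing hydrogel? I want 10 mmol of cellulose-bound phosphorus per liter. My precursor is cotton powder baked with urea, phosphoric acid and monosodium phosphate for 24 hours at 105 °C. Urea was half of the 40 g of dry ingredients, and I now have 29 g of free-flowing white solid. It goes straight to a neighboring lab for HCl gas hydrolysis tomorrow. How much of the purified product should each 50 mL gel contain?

Delay the handover, or you are unlikely to have usable crystals to add. Your precursor should weigh little more than 20 g, and the extra mass points to remaining urea and its decomposition products. Powder in that state can look perfect yet turn black the moment it meets HCl, with no heat applied. Later purification cannot undo this.

Spread it out again at 105 °C with good airflow and follow the ratio of its weight to the original 40 g. Keep going after the decline starts to slow, since labile products are still leaving. Finish when the ratio has almost settled near 0.5, probably one to two days from now. Heating far beyond that promotes acidification and browning.

Ask your neighbors to try a few crumbs after blending and ambient moisture uptake. Weight alone is no guarantee, as the amount of residue that triggers blackening has not been determined. Black crumbs mean more oven time.

Each gel needs 0.5 mmol phosphorus. At roughly 1 mmol per gram, plan on 0.5 g of washed nanocrystals, then correct that amount using elemental analysis.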